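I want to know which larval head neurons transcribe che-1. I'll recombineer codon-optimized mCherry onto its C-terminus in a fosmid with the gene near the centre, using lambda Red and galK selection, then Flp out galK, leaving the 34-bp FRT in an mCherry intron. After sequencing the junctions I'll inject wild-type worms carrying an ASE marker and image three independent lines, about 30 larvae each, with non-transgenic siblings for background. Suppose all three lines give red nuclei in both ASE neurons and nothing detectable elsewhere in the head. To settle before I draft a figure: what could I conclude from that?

The obvious reading is that che-1 is expressed in ASEL and ASER, with nuclear signal as expected for a transcription factor. Could the transgene misrepresent the gene? Missing regulatory DNA could do that, but a centred fosmid carries roughly 15 kb on each side, ample for most worm genes, and the FRT is spliced out. Mosaic array loss could hide a neuron in one animal, but hardly in about 90 larvae from three lines. The marker establishes cell identity, and the siblings account for autofluorescence. The reading holds: che-1 is transcribed in both ASE neurons, and they are the only head neurons with detectable CHE-1::mCherry at the stages imaged.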